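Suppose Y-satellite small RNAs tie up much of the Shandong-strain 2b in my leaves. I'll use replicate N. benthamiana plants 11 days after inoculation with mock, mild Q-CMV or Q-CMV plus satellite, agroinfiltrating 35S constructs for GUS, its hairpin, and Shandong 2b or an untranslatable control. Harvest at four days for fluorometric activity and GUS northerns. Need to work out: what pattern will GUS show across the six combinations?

Let's stand inside a leaf cell on day eleven. In a mock plant, little is happening. With Q-CMV, we are already making viral small RNAs, and with the satellite we also hold a large, continually replenished pool of satellite small RNAs.

Now Agrobacterium arrives. Over the next day or two, we begin making GUS message, hairpin and, where it is translatable, Shandong 2b. The hairpin is diced into duplexes that direct destruction of GUS message. Free 2b captures those duplexes and spares the message. In the satellite plant, however, new 2b emerges into a crowd of competitors. If they occupy much of it, more GUS small RNAs reach Argonaute. Satellite replication continues, so that competition should last until harvest.

Could the helper's own 2b rescue GUS before the Shandong protein contributes? To obscure our comparison, it would have to relieve most of the hairpin silencing by itself. Q-CMV is a mild strain with a comparatively weak suppressor, facing a strongly expressed hairpin, so we expect a small lift at most. The Q-CMV plants given the untranslatable construct measure that lift directly. The satellite may also lower helper levels, but removing a small contribution would not explain a large loss of rescue by Shandong 2b, which has its own 35S promoter.

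We therefore expect low GUS in all three untranslatable controls, perhaps slightly higher with Q-CMV alone. With Shandong 2b, GUS should be high in both mock and Q-CMV plants, and markedly lower in Q-CMV plus satellite plants, though probably still above their own control because some 2b remains free. The northerns should follow the same order for full-length GUS message. The telling result is a smaller gain from Shandong 2b with the satellite than with the helper alone.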